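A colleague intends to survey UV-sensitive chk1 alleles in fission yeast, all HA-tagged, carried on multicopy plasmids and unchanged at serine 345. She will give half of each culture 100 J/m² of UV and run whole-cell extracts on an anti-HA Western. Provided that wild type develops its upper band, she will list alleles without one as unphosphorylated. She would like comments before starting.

Immunoprecipitate each allele that lacks an upper band and probe it for phospho-S345 before listing it as negative. Her wild-type control cannot vouch for a mutant. Multicopy Chk1-D469G, for instance, is phosphorylated after UV but looks unshifted in crude extract while wild type shifts normally.

She should budget 10 mg of protein per sample, extracted with phosphatase inhibitors. It is rotated with 100 µL of F7 anti-HA in 500 µL for an hour at 4°C, and for a second hour with 50 µL of protein A beads. After three lysis-buffer washes, the beads are boiled for five minutes in 120 µL of 2× Laemmli buffer. Two 55 µL portions go on 8% gels, for SN252-1 (phospho-S345) and Y11 (HA), both at 1:1000.

Wild type and S345A belong in the same run, with every strain sampled with and without UV. Even a faint induced band counts if it repeats and S345A lacks it. Given comparable recovery and a strong wild-type signal, she should list blanks as "no detectable S345 phosphorylation." Otherwise, she should rerun them.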